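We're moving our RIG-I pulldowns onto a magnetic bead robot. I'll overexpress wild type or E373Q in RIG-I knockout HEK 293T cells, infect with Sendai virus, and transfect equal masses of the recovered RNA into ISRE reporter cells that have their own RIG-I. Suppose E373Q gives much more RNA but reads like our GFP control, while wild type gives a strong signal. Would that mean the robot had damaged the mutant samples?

That is the result to expect from a robot that works properly. E373Q, which binds ATP but cannot hydrolyze it, brings down roughly triple the RNA, yet that RNA leaves the reporter near background. Abundant host RNA probably occupies the protein in place of viral RNA. The mutant's constitutive signaling could also suppress infection, and dilution may contribute.

One dose cannot separate these, so titrate the wild-type RNA, topping up to 250 ng per well with RNA from uninfected cells. If it still stimulates when diluted by your difference in yield, dilution alone is insufficient. Also mix the two pulldowns to see whether the mutant RNA inhibits the reporter.

Then measure Sendai RNA by RT-qPCR in inputs and pulldowns, normalizing the pulldowns to recovered protein. A lower mutant input points to suppressed infection. Matching inputs with less in the mutant pulldown show reduced capture. Equal capture leaves dilution, inhibition or binding to non-stimulatory viral RNA.

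Judge the robot by wild type against GFP, and keep the program if those separate clearly.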